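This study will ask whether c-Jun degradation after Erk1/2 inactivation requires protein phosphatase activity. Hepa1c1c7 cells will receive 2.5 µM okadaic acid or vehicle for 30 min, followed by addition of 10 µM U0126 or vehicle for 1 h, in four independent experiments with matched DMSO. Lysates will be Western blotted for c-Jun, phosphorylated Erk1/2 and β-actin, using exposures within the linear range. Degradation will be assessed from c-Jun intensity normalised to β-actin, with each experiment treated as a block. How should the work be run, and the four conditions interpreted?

The four conditions will show whether okadaic acid prevents the fall in c-Jun abundance after U0126. Attributing that to a phosphatase requirement for degradation will also need confirmed Erk1/2 inactivation and a matching cycloheximide chase.

Run all four conditions together in each experiment and on the same blot. Okadaic acid at this dose is likely to round and detach cells, so collect floating cells too, and lyse with protease and phosphatase inhibitors. Quantify all c-Jun bands, including slower phosphorylated forms, using a phosphorylation-independent antibody. Analyse log-transformed c-Jun/β-actin ratios by two-way ANOVA, with experiment as a block.

Vehicle gives the baseline, and U0126 alone should lower both phosphorylated Erk1/2 and c-Jun. The combination must be compared with okadaic acid alone, so the test of interest is the interaction. A similar proportional fall with and without okadaic acid would argue against a requirement for the phosphatases it inhibits, chiefly PP2A and PP1. A smaller fall would be consistent with a requirement, but has two other plausible explanations.

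First, U0126 blocks MEK, leaving phosphatases to switch off the Erk1/2 that is already active. PP2A contributes to this, although phosphatases insensitive to okadaic acid may suffice. If phosphorylated Erk1/2 persists in the combination, c-Jun may have survived simply because the trigger for its loss never occurred.

Second, okadaic acid activates JNK and induces c-jun transcription. Ninety minutes is enough for new synthesis to mask continuing degradation, and because that synthesis need not depend on Erk1/2, the okadaic acid control cannot fully correct for it. Add cycloheximide alongside U0126 or vehicle in a parallel set, and sample at 0, 30 and 60 minutes.

If U0126 accelerates c-Jun decay, and okadaic acid prevents this while Erk1/2 is still dephosphorylated, the result will support a requirement for phosphatase activity.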